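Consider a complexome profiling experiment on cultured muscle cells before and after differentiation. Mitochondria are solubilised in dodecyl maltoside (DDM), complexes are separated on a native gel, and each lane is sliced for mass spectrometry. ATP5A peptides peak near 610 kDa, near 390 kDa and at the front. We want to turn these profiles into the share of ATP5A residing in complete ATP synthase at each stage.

A quick ratio of peak areas from the customary blue-native lane could count enzyme broken during analysis as enzyme never assembled.

Let H be the ATP5A in holoenzyme in the extract, and U be all other ATP5A. We want A = H/(H + U).

Coomassie G-250 can detach F1 from Fo. If it splits a fraction d, then dH moves to 390 kDa, where its peptides match those of a true intermediate. The total is unchanged, giving:

A(observed) = (H − dH)/(H + U) = (1 − d)A.

One measurement cannot determine two unknowns. Nor need d cancel between stages, since it may vary with condition. The evidence is qualitative and supplies no value for it. Swapping detergents keeps the dye, and therefore keeps d in the equation.

The solution is to remove the cause by slicing high-resolution clear-native gels. Omit Coomassie throughout, and charge the complexes with 0.05% sodium deoxycholate plus 0.02% DDM in the cathode buffer. Match detergent-to-protein ratios, run at 4°C and retain the front. Holoenzyme peak area over total ATP5A area then estimates A semi-quantitatively. To test whether d matters here, profile one extract by both methods and look for dye-dependent F1.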